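When does stricter selection give a worse sample? Modellers preparing a drug screen often retain only receptor structures that reproduce a ligand's crystallographic position. A structure that fails can nevertheless be the best at finding active compounds, perhaps because its differently shaped pocket accommodates them.

Electrophysiologists often demand a sizeable current before accepting a recording. Certain small tumour-derived cells naturally carry very little proton current, so many valid recordings would probably fail. Both standards describe the familiar success so narrowly that other kinds are shut out.

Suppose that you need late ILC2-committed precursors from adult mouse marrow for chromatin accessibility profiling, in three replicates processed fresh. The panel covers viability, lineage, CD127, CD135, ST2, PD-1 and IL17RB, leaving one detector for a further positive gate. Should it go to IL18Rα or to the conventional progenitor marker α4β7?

Either choice imposes a trait of early progenitors on their descendants, and any descendants that have shed it will be excluded wholesale. The comparisons cannot tell us which trait lasts. That is a fact of marrow development: α4β7 declines when IL17RB appears, but IL18Rα is retained beyond the onset of ST2. Requiring α4β7 would thus act like the pose or current requirement, leaving sparse libraries from a possibly unrepresentative fringe.

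Choose IL18Rα and sort without an α4β7 gate:

1. Select live, single Lin⁻ CD127⁺ CD135⁻ cells.
2. Take the ST2⁻ IL18Rα⁺ fraction, setting boundaries with fluorescence-minus-one controls.
3. Check PD-1 and IL18Rα staining against uncommitted progenitors, and ST2 and IL17RB staining against ILC2s in the same sample.
4. Plot PD-1 against IL17RB within the selected fraction, and collect PD-1⁻ IL17RB⁺ cells for the libraries.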